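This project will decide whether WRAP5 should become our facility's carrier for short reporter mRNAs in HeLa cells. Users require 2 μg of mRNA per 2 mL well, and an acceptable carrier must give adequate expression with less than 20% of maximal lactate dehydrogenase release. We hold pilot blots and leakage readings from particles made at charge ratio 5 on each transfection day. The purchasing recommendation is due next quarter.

We will evaluate particle age before accepting or rejecting the carrier. Fresh preparations may fail our limit, whereas the same mixture held at 4 °C for one to three months may cause little leakage and express well. Because evidence is sparse, we will compare month-old assembled particles with fresh ones on a shared plate and blot. Toxicity will be 100 × (treated − untreated) ÷ (fully lysed − untreated). If only aged particles meet both criteria, we will recommend WRAP5 with that storage period specified. Collapse of both readings will prompt a check for lost material.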